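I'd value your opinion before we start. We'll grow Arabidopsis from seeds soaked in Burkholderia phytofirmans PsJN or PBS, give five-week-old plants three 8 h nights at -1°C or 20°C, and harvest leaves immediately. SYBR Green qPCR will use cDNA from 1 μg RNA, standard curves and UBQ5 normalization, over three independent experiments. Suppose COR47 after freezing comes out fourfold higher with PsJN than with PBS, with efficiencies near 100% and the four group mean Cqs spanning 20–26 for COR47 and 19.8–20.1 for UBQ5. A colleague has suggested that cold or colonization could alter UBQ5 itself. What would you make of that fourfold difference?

A leaf entering a −1°C night cools, induces CBF regulators within roughly an hour and accumulates COR47 over the following hours. Each day partly reverses this, and each night renews it. Immediate harvest catches the third night's response, since seconds of transfer to liquid nitrogen allow little transcript decay.

The same leaf is slowing its growth and may be responding to bacteria, so UBQ5 could plausibly change. To create a fourfold difference, however, UBQ5 would have to appear two cycles later in the PsJN group. With equal RNA input, its group means span only 0.3 cycles, or about 1.23-fold. Even if that whole spread favoured the result, a difference of about 3.2-fold would remain. A larger hidden change would require RNA loading or reverse transcription to cancel it almost exactly across the groups, which is unlikely.

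The fourfold difference should therefore be read as real: plants from PsJN-treated seed contain more COR47 transcript at the end of the third cold night, and UBQ5 is an adequate reference here. The 20°C pair will show whether PsJN raises baseline expression or specifically strengthens the cold response. Claiming improved freezing tolerance would require an injury or survival measurement.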